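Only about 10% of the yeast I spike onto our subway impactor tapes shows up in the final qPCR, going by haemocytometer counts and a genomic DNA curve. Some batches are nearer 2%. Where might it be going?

My best bet is incomplete lysis, made worse by cells sticking in the adhesive. Losses multiply, so three steps at 50% each would explain your usual result.

1. Yeast walls may be surviving. Beat with 0.5 mm beads for three one-minute bursts, or digest with lyticase for 30 minutes at 30 °C first.
2. Cells may be staying in the glue, and uneven coating could explain the bad batches. Inspect a processed tape microscopically, and extract chopped tape directly if cells remain. Try that too if you soak tapes in acetone or ethanol and extract the dried residue, which may lose much of the DNA. Check that your adhesive survives beating without shedding clumps.
3. Purification may be losing DNA. Add carrier RNA and elute twice with warm buffer.
4. Iron-rich subway dust can bind DNA and inhibit PCR. If you spike exposed tapes, try a soil kit with phosphate buffer and add 0.4 mg/ml BSA to the PCR.
5. The benchmark may be off. Quantify the standard by fluorometry and use the same strain, since rDNA copy number varies.

To locate the loss, use one fresh suspension to extract cells alone, on clean tape and on exposed tape, in triplicate, alongside a known amount of genomic DNA. Poor DNA recovery implicates purification, while good DNA but poor cell recovery suggests lysis. Further drops on the tapes identify glue and dust respectively, and better recovery after tenfold dilution shows inhibition.

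Vortex before every spike, because yeast settles within minutes.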